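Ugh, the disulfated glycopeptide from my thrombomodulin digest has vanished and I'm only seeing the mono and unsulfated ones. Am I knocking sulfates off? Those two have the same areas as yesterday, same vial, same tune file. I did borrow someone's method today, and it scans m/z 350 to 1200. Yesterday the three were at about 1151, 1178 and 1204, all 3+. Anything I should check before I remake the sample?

Your disulfated glycopeptide is almost certainly still there, but at m/z 1204 it falls just outside the borrowed method's scan range, which stops at 1200. Don't remake the sample. Raise the upper limit to 1500 or 2000, or reload yesterday's method, and reinject the same vial.

Nothing here suggests you are knocking sulfates off. That would turn the disulfated form into the other two and increase their areas, and those haven't changed.

A few things are worth checking as you go:

- You may be able to confirm it in today's file by extracting the 4+ ion at about m/z 903.5, around yesterday's retention time. Its absence only means something if that charge state was visible yesterday.
- Save your own copy of the method, and make sure any precursor selection range or inclusion list also covers 1204 if you want MS/MS.
- If you also follow the 2+ ions, choose 2000 as the limit, since the disulfated one will be near 1806.

The peak should return at about yesterday's area. Use that rerun for your sulfation ratios, because today's file is missing the 3+ signal for one of the three forms.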